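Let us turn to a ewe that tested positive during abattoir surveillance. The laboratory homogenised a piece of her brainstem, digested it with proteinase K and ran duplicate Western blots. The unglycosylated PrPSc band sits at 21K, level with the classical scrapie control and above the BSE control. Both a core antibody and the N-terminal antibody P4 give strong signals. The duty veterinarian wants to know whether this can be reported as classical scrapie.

Compare the sample with the controls on the same gel, using both antibodies. That comparison carries the decision, and we can take it in five steps.

First, confirm that digestion was complete. Negative brain should show no remaining PrP, because undigested normal protein could give you a misleading signal.

Second, check that the controls separate. The unglycosylated BSE band should run at about 19K and the classical scrapie band at about 21K. If you cannot see that gap, repeat the gel.

Third, locate the sample's lowest band with the core antibody. Ours lines up with scrapie.

Fourth, compare the P4 signal with the core signal. Digestion removes most of the P4 epitope from BSE PrPSc, while classical scrapie retains it. Our sample retains it.

Fifth, apply the assay's validated criteria and report. With satisfactory controls, this is classical scrapie. A low band, weak P4 binding or disagreement between the two would have meant referral to the reference laboratory.

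Now, some of you may have heard that BSE can give 21K. That concern arises when an isolate has been transmitted to rodents, because the new host helps determine the pattern. Even reference goat BSE gives 21K in some bank voles and in some mice expressing ovine PrP, and two lines with the same PrP sequence can behave differently. In that setting you type every brain separately and compare transmission efficiency across hosts. BSE is suggested when efficiency is lower in ovine VRQ mice than in both ovine ARQ and bovine PrP mice.

But look at what went into our tube. It was the ewe's own brainstem. There was no passage and no recipient to reshape the result, and this is the material for which the discriminatory blot was designed. We therefore have no reason to commission a mouse panel, and the veterinarian can have the report today.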